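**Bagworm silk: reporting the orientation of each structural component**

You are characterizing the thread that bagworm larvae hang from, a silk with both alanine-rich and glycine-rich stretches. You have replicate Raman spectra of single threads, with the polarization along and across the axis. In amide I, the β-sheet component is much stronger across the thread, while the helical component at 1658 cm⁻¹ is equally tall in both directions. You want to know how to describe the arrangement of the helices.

The detail to notice is that the helices look directionless in a thread whose sheets are well aligned and whose composition could support two kinds of helix.

**Possible cause.** Both α- and 3₁-helices scatter near 1658 cm⁻¹. With P = (I∥ − I⊥)/(I∥ + I⊥), perfect axial alignment gives about +0.71 for α and −0.73 for 3₁. Comparable contributions therefore average to zero. Their amide III values, about −0.53 and +0.89, cancel at a different composition, so that region can expose the alignment.

**Remedy**

1. Fit the two spectra jointly over 1150–1750 cm⁻¹, preserving their relative intensities. Use Gaussian–Lorentzian peaks with shared positions, widths and shapes.
2. Model amide I with peaks at 1640 (coil), 1658 (helix), 1671 (sheet), and 1684 and 1698 cm⁻¹ (turns).
3. Give amide III about six components, including 1266 (helix) and 1241 cm⁻¹ (helix plus sheet). Include the helical 1416 cm⁻¹ band and its neighbors. These three bands decide the question.
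4. Compute P from peak heights. Estimate uncertainty from replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
5. Confirm that coil gives roughly zero and that the sheet bands agree in magnitude, with amide I negative.
6. Check that the 1266 cm⁻¹ result survives changes to neighboring widths.

**Interpretation.** Clear polarization at 1266 and 1416 cm⁻¹ alongside a flat amide I indicates oriented helices, probably of both types. The 1241 cm⁻¹ band cannot show this alone, because aligned sheets also make it positive. If refitting leaves amide I and III oppositely polarized, their signs identify the dominant type, assuming axial alignment. Write "consistent with random" only if every helical band is near zero with small uncertainty. Other patterns are inconclusive.

**Limits.** Evidence for this cancellation is narrow, so seek support for both helix types with solid-state ¹³C NMR. The spectra cannot separate proportions from degree of alignment. Two polarizations also assume axial symmetry and can miss some tilted arrangements.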